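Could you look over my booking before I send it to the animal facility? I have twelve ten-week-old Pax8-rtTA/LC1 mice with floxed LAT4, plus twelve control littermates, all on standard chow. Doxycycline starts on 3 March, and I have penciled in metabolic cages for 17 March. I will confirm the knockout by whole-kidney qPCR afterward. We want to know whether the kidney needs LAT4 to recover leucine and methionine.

Move collection to 7 April, five weeks in, giving doxycycline on days 0–10 and 28–30. LAT4 protein outlasts its mRNA, so on 17 March roughly two-thirds could remain in cortex despite convincing qPCR. Immunoblot cortical membranes separately from medulla, aiming for about 90% depletion, calculated as one minus the normalized knockout-to-control ratio. By day 28, split each genotype between isocaloric 18% and 40% casein diets, because spare capacity can hide the leak on ordinary chow. Evidence for this timing is limited, so check pilot kidneys first and hold a later slot.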